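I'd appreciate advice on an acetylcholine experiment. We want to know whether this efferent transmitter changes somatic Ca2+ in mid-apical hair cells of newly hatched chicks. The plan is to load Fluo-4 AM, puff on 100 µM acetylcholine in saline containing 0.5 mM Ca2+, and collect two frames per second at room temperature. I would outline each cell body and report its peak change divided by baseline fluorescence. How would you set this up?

Start with a box over the lower half of each soma. That region reports loss of transduction, dimming by about half when tip links are broken before loading. The punctate top looks unresponsive, although the evidence goes no further than illustrative images and profiles of single cells. A bright, constant patch would inflate your baseline and shrink the fractional response.

1. Load 10 µM Fluo-4 AM for 15 minutes at room temperature and wash for 15 minutes or longer. Look for diffuse basal fluorescence.
2. Reduce the gain until the soma is unsaturated, even if bundles vanish. Check bundle-to-base profiles to keep puncta outside the box.
3. In separate loaded pieces, image the same cells before and after 100 µM tubocurarine or a sham. Keep these out of the transmitter experiment, because tubocurarine also blocks their acetylcholine receptors.
4. Compare upper, lower and whole-soma changes. This tests your regions against transduction loss, so save all three for the puffs too.

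If neither half dims against sham, check loading and transduction first. If they dim alike, keep your whole-cell outlines. If the lower dims more, report acetylcholine responses there, without drawing conclusions about apical cytosol.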